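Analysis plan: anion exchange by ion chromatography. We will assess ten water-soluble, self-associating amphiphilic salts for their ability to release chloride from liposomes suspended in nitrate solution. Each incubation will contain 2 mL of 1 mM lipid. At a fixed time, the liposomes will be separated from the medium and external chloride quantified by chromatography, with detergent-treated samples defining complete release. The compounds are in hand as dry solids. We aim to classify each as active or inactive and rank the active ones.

Stock preparation. The primary analysis will use 5 mM solutions in neat DMSO, dispensed directly into stirred liposomes without passing through water or buffer. Water alone would be an unsafe basis for classification, because such salts can be active from DMSO yet release no significant chloride from a plain-water stock. Changing the detector does not remove that risk.

Dosing. Aliquots will be calculated as (mol%/100) × lipid concentration × suspension volume / stock concentration. The initial 10 mol% dose thus requires 40 µL. Further doses will come from the same stock, as its concentration can influence aggregation. Volume-matched DMSO controls will undergo the same separation, and their leakage will define the highest usable dose.

Potency. Blank-corrected release at the fixed time will be fitted with the Hill equation to estimate the dose producing 50% release. This may lie above 15 mol%, so weak responders will be taken to higher doses before classification.

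Sensitivity to delivery. DMSO is a provisional default, drawn from one chemical family with inconsistent findings between laboratories. Mostly aqueous stocks sometimes serve equally well, as 95:5 water/ethanol does for certain compounds in pH-gradient assays, and the reason for the differing behaviour is unresolved. Representative salts will accordingly be run from DMSO, water and 95:5 water/ethanol at an identical dose on a single liposome batch. Differences that survive blank subtraction will be interpreted as delivery dependence. Any salt negative from an aqueous stock must also be negative from DMSO to be classed as inactive.

Mixtures. Racemates and other mixtures can aggregate even in DMSO. Their stocks will be examined at 5 mM by quantitative proton NMR, with a signal shortfall against an internal standard indicating large aggregates.

Reporting. The ranking will state stock solvent and concentration for each entry. Candidates intended for aqueous use will also be measured in that formulation.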